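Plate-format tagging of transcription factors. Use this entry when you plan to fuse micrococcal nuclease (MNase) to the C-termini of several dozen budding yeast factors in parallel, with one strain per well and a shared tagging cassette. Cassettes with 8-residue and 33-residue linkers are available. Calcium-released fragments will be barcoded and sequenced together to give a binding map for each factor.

1. Use the 33-residue cassette by default. Some factors tolerate 8 residues, but bench experience shows that shortening can remove detectable cutting, so one successful well cannot vouch for the plate.
2. For each factor you want shortened, run DNA from sequence-verified long-linker, short-linker and free MNase strains on a gel, before and 2.5 minutes after calcium. Predicted distance to DNA is no substitute, since the failure is unexplained.
3. Accept a short fusion only if it smears more than free MNase, which shows cutting above background. Leave untested factors on 33 residues.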